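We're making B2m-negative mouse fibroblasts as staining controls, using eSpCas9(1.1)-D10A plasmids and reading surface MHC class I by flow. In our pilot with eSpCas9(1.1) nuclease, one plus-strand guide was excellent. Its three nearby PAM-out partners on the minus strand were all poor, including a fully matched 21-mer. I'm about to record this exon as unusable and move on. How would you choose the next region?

Calling the exon unusable would mistake poor nuclease cutting for poor paired nicking. Weak guides, even extended or truncated ones, can succeed with D10A beside a strong partner.

First transfect your excellent guide with each of the three, using your nickase, in three independent replicates with non-targeting and single-guide controls. Compare (day-10 MHC-negative fraction − background) / day-3 transfected fraction, and let those scores decide which guides stay. The evidence is limited and comes from human cells, so confirm your best pair by repeating it and sequencing across both nicks.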